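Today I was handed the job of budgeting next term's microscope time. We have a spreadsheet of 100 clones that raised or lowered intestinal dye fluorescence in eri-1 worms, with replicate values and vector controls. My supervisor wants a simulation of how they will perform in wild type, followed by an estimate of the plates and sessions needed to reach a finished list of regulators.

The budget will only be as good as the simulated effects. I could multiply each screen value by a shrinkage factor and add noise, which would cover weaker silencing and our having picked the extremes. But then only effects near zero could change sign. I would be assuming that a strong dimmer never becomes a strong brightener, and that can happen.

So I need a mixture. Most clones will keep their sign and generally shrink, while a separate small class gets the opposite sign, with large magnitudes allowed. I will pencil in about one in twenty. That figure has little evidence behind it, so I will also cost higher rates and update it after our first batch.

What work does that commit us to?

I must book both strains together, stage-matched, with empty vector and the dimming controls pgp-2 and glo-3. Replicate numbers must give adequate power for two-sided tests, and the script must keep discordant clones.

Each effect will be log2(clone / empty vector in the same strain). I will put wild type on the vertical axis and eri-1 on the horizontal, with identity and zero lines, since a correlation could conceal the exceptions. My categories will be retained, weakened, unresolved and reversed, the last requiring confidence intervals on opposite sides of zero.

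Then I need a reserve for roughly five reversed genes, possibly more. Each gets an independent repeat and an image check for arrest, small bodies or injured guts. Each also gets a dilution series with vector bacteria in eri-1. If milder knockdown gives the wild-type sign, I will favor depth. Failing that, I need gut-restricted and neuronal RNAi strains to ask whether tissues oppose each other. I cannot exempt intestinal genes, since depth could matter within one tissue.

The last budget line is mutants or tissue-specific rescue, without which those genes cannot be listed as positive or negative regulators.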